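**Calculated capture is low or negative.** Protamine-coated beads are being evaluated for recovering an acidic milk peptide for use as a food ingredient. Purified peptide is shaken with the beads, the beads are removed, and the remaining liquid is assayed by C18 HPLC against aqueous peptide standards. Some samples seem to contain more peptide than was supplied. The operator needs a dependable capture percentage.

**Possible cause.** The standards may be reading low. In the absence of protamine, part of an acidic peptide can stick within the HPLC and appear in the next chromatogram. Samples containing protamine shed by the beads may lose less, which exaggerates their concentration. Even ramping to 98% acetonitrile may leave the fault in place.

**Diagnosis.** Run the most concentrated standard with and without added protamine, and put a blank containing only protamine after each. Peptide in the blank after the untreated standard indicates carry-over. The other blank should have almost none.

**Remedy.** Once the beads are completely removed, combine 190 µL of each sample or standard with 10 µL of 1.5 mg/mL protamine. Treat every vial, whatever it already contains. Calibrate against the concentrations before this addition, and calculate capture (%) as 100 × (1 − remaining/supplied).

**Limits.** The resulting 75 µg/mL comes from experience with a single peptide. Increase it if carry-over continues or more protamine still enlarges the peptide peak. Do not use mixtures that turn cloudy or give overlapping protamine and peptide peaks.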